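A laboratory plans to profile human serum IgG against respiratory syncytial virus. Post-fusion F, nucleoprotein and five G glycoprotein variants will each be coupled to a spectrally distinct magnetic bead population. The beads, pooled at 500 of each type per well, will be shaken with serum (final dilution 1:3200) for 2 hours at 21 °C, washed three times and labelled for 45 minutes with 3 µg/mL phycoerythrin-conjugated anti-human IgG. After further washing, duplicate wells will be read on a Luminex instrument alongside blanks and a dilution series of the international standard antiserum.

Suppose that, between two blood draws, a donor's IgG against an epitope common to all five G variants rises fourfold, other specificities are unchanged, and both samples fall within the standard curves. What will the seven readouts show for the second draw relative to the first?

Because the five G beads share a well, I first wondered whether they would compete for the cross-reactive antibody and hide its rise. To do that, they would need to remove very different fractions of it from the two samples. With only 2,500 G beads, depletion is probably modest, and well below saturation they capture about the same fraction at either concentration. The standard also meets the same bead pool. Saturation could compress the rise, but both samples lie within the curves, so interpolation should largely correct for that.

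What matters more for the size of the change is that each bead reports all IgG bound to its antigen, including the unchanged antibodies against other G epitopes. If the shared epitope initially supplied a fraction f of that binding, the result rises by roughly 1 + 3f. A half share gives about 2.5-fold, while a tenth gives about 1.3-fold.

You should see all five G readouts rise together, with post-fusion F and nucleoprotein unchanged. In standard-interpolated units, each increase will approach fourfold where the shared epitope dominates and be smaller where other antibodies contribute, so the five need not match. Raw fluorescence may rise less near the top of a curve.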